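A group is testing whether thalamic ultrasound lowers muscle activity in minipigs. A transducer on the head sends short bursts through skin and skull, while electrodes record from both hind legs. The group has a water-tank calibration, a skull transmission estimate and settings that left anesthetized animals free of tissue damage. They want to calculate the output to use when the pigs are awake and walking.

Brain intensity equals free-water intensity times skull transmission, T. The scalp lies ahead of that loss, so brain dose does not describe skin exposure. Anesthesia also masks reactions, whatever their cause. Hence no calculation from these data gives awake tolerance, which must be measured.

Sonicate each awake pig for about ten seconds, lowering the output and repeating until head shaking and sudden movement are absent. Multiply that free-water intensity by T to obtain its working dose. Limited sheep evidence suggests about a third of the original, so verify both tolerance and suppression in pigs.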